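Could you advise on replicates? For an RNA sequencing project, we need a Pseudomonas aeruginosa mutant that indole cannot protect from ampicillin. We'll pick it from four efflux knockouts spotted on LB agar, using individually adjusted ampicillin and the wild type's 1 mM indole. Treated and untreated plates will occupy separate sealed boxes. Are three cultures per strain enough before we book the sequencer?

Most people would worry about indole vapour reaching the controls, but your sealed boxes deal with that. My concern is that every strain inherits the wild type's dose. A borrowed condition makes anything with different needs look incapable. In cell reprogramming, the medium used to turn fibroblasts into dopamine neurons yields few from glial progenitors, which do far better in a simpler one, possibly because they need less chemical help.

Your knockouts may be like those glia. You could sequence a supposedly unresponsive strain that responds well to less indole, and extra cultures would only repeat the error.

Mutations can shift the protective concentration, so titrate before booking. Three cultures are a reasonable start if each is spotted on ten plates: 0, 0.1, 0.25, 0.5 and 1 mM indole, with and without ampicillin, boxed by concentration. Retest apparent failures at 0.05 mM and, if growth allows, 2 mM. Sequence a mutant as unresponsive only if its whole curve is flat and complementation brings protection back.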